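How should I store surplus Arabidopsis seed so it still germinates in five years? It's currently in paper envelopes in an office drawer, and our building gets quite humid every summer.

Dry the seed well, seal it airtight with silica gel, and keep it at 4 °C. Stored that way, healthy Arabidopsis seed should comfortably last five years. Moisture is the main threat, so move it out of the drawer before next summer.

Sieve out the chaff and leave the open envelopes in a sealed box with plenty of indicating silica gel for one to two weeks at room temperature. Freshly harvested seed should first have a few weeks of dry after-ripening. Then transfer it to labeled screw-cap tubes with O-rings, and refrigerate these in a gasketed box with fresh gel. Check the gel twice a year and replace it when the color changes.

For irreplaceable lines or storage beyond a decade, keep a second tube of thoroughly dried seed at −20 °C. If you have no cold space, the sealed box of gel in a cool cupboard is still a big improvement. Always let cold containers reach room temperature before opening, or moisture will condense on the seed.

Since your stocks may already have aged, test about 50 seeds from the older or important lots now. Plate on half-strength MS, stratify for three days at 4 °C, and count germination after a week in the light. Regrow anything below about 80%, because storage cannot restore lost vigor.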